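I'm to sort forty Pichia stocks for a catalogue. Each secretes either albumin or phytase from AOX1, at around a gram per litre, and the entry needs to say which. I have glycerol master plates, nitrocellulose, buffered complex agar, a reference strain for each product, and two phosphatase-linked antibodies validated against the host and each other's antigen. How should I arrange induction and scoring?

Cross-reaction is what most people would ask about, but the validation covers that.

What catches my eye is an inducible switch feeding a very sensitive readout, where slight leftover activity can give a large response. Calcium oscillations can outlast a seemingly complete channel block, probably because a tiny influx suffices. With secretors this strong, patches could be as dark without methanol as at 1%, probably from derepression and saturated staining.

That would mislead me if I needed an uninduced blank or meant to read amounts from darkness. I only need the protein's identity, though, and albumin made without induction is still albumin. No amount of promoter activity will get it out of a phytase strain.

I'll make two replicas on our routine 0.5% methanol, wash off the cells, probe one with each antibody, and score the stocks against the references.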